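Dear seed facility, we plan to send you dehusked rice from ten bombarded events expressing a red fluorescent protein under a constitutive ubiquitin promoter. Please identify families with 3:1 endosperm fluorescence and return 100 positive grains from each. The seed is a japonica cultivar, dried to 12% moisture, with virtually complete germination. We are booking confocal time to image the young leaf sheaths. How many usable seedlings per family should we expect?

Reply: Poor viability would ordinarily be our first concern, but your germination rate disposes of it.

The uncertain step is that we would sort on one part of the seed and you would image what grows from another. Two parts can receive identical inserts and still differ in expressing them. Our count of red endosperms might therefore exceed your count of red sheaths, leaving you with microscope sessions booked for a family that has little to show.

Bombarded wheat gives grounds for that suspicion. There, endosperm overpredicts seedling fluorescence by about a tenth on average, and completely in a few events, even under a constitutive promoter. A clean 3:1 endosperm ratio doesn't rule out disagreement. Silencing of complex inserts or dosage in the triploid endosperm may be responsible. The evidence is narrow, covering one cultivar, one construct and immature grain, so 90 per family is only a placeholder for your rice.

Let us measure each event before you book. We would halve about thirty positive grains and some dark ones per family, germinate the embryo halves, and score each sheath against its matching endosperm. Your expected yield is 100 times the fraction of positive endosperms giving red seedlings. If all thirty match, the failure rate is probably under 10%. Keep several independent events going, since extra grain cannot rescue one whose seedlings are all dark, and choose plants for the confocal by the fluorescence of the sheath itself.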